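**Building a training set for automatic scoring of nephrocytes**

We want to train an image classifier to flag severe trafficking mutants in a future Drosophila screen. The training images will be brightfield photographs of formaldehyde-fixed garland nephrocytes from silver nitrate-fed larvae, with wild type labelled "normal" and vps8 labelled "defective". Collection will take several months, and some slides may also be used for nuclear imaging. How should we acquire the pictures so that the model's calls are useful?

**Best answer**

The colour of these inclusions seems to depend on the light they have already received. In fixed garland cells they can be just yellowish, whereas after brief UV they are brown. If you photograph slides as you find them, those used for DAPI imaging may differ from the rest, and your model could learn handling history along with genotype.

Build one deliberate exposure into both the training set and the screen. With it, wild-type cells have clear brown granules and vps8 cells are nearly devoid of them.

1. From the egg onward, feed larvae a medium of 20 g yeast in 35 ml of 1.5% agar, supplemented with 0.005% AgNO3. Include unsupplemented controls in each batch.
2. Remove the garland cells from wandering third instars in PBS, and fix them in 4% formaldehyde/PBS for 30 minutes at room temperature.
3. Select fields using brightfield alone. Postpone all nuclear imaging until the granule pictures are saved.
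4. Deliver 10 seconds of light from a 100 W mercury lamp through a Zeiss 49 DAPI filter set. Keep the light path identical, and expose everything, including controls and cells with nothing visible inside.
5. Acquire brightfield planes with a 40x/0.75 objective and combine them by focus stacking. Lock the camera settings, including white balance.

Before collecting in bulk, take spare normal cells raised with and without silver and image them before illumination, at 10 seconds and at 20 seconds in total. Brown granules in the silver-free group would mean that you can't read the colour as silver. Inclusions that start dark and don't change would let you use ordinary brightfield.

Whether shade reflects silver quantity or mild defects is unsettled, so stick to your two classes. Photograph promptly after the exposure, and admit only identically treated images to the dataset.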